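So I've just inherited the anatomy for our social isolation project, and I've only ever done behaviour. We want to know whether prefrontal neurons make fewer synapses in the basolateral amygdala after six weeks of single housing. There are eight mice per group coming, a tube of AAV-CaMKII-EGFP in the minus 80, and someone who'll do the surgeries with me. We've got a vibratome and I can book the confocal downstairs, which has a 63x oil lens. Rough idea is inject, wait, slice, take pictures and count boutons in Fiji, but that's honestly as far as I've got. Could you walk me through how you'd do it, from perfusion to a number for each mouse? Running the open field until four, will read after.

I'd measure boutons per 100 µm of axon, which largely cancels out differences in viral labelling, and check them against synaptic markers. Pilot everything on one or two spare mice first.

Allow at least three to four weeks of expression, identical in both groups. Perfuse with a brief PBS flush, then about 30 ml of fresh 4% PFA, promptly, because slow fixation produces beads that resemble boutons. Postfix overnight at 4 °C and move to PBS. Have someone code the brains, and process both groups together.

Cut 50 µm coronal sections through the injection site and the BLA, roughly 1.0 to 2.0 mm behind bregma. Exclude missed injections by rules set beforehand. Stain every third section for GFP, typically at 1:1000 overnight with 0.3% Triton and 5% serum, followed by an Alexa 488 secondary at 1:500 for two hours and DAPI. Mount in antifade under #1.5 coverslips.

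Find the BLA at low power, using the external capsule as your guide. At 63x, take two or three systematically placed stacks in each of four sections, about 15 µm deep, with 80 nm pixels, 0.3 µm steps and a pinhole of one Airy unit. Keep settings fixed and boutons unsaturated.

In Fiji, trace 20 to 30 axon segments per mouse in 3D with SNT, aiming for at least 1 mm in total. Choose them with a grid so you don't favour pretty ones. Count swellings by a fixed rule, such as twice the brightness of the adjacent shaft. Divide total swellings by total length in µm and multiply by 100. That's each mouse's number, and you compare eight against eight with Welch's t test.

Report this as varicosity (swelling) density, since it's a proxy for synapses. Even in well fixed tissue, some swellings hold only mitochondria, and some synapses sit between swellings. These errors vary between preparations and may be small or large in yours, so don't borrow a correction factor. Check a subset from both groups with bassoon and Homer1 staining, scoring paired puncta on swellings and the shafts between them. If the groups differ in either error, base your comparison on the marker counts.

This measure also misses loss of whole branches, so keep the stacks to estimate axon length per volume, normalised to labelling at the injection site.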